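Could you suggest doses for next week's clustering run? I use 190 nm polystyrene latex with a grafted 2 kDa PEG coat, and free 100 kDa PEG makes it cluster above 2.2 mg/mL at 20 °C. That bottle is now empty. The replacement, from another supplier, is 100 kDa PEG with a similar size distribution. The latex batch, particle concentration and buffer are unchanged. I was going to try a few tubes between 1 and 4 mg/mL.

Both bottles contain 100 kDa chains, so your proposed range is sensible. Doses jump when long PEG is replaced with chains of about 2–8 kDa on grafted latex like yours. Onset can then be 40–50 times higher by mass, possibly because small coils enter the coat and its repulsion hides their attraction. Your coil size has not changed, so you can carry over the old threshold and simply confirm it.

Make a 10 mg/mL stock and let it dissolve completely. Dilute it so that mixing 1:1 with latex gives 0, 1, 1.5, 2, 2.5, 3 and 4 mg/mL at your usual particle concentration. Hold the tubes near 20 °C.

Look for strings and branched clusters by microscopy, or follow their growth by light scattering. Allow between a day and two weeks for equilibration, and do not score a tube as negative merely because nothing has settled. Expect onset close to 2.2 mg/mL, with perhaps a small shift between suppliers. Finally, dilute a clustered sample well below that value and confirm that it redisperses.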